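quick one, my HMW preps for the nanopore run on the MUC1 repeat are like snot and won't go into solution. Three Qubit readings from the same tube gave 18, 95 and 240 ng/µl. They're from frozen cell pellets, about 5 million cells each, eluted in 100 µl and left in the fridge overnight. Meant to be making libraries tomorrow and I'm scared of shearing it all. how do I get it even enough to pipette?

Dilute it and warm it, because it's most likely just too concentrated. Five million human cells hold roughly 30 µg of DNA, so you could have 300 ng/µl, and your readings reflect sampling a gel.

- Bring each prep to about 300 µl with elution buffer or 10 mM Tris, pH 8.
- Warm at 37°C for one to two hours, mixing occasionally with five to ten slow strokes of a wide-bore tip. Leave it at room temperature overnight.
- Tomorrow, sample the top, middle and bottom. Readings within about 20% are good enough. Vortex those Qubit aliquots hard before measuring, since intact HMW DNA tends to read low.

If it's still stringy, give it 30 minutes at 50°C and mix again. For a ligation library, you can then pipette it five to ten times with an ordinary P200 tip or, failing that, make a few passes through a 26G needle. Try one aliquot first. The MUC1 repeat is only a few kilobases long, so 20 to 30 kb fragments span it comfortably, and modest shearing usually improves yield. Stick to wide-bore tips if you're using the ultra-long kit.

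A cloudy lump that survives all this suggests leftover protein and needs proteinase K and a cleanup. Otherwise, you should be fine for tomorrow.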